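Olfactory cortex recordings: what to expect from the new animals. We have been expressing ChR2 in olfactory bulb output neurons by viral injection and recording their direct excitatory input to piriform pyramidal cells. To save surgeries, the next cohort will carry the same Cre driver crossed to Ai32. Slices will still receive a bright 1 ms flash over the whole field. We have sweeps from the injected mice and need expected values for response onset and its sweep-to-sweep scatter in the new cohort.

Ai32 may supply less ChR2 than the virus, so axons may fire later, though a bright flash should still fire them reliably.

1. Expect a longer mean latency, and size the shift from pilot cells, because it depends on the preparation.
2. Expect similarly low jitter. Scaling it up with latency overestimates it, since a repeated delay adds no spread: SD(L + c) = SD(L).
3. Check by comparing each cell's standard deviation of single-sweep latencies between cohorts, because the evidence comes from one other pathway and may not hold in dim light.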